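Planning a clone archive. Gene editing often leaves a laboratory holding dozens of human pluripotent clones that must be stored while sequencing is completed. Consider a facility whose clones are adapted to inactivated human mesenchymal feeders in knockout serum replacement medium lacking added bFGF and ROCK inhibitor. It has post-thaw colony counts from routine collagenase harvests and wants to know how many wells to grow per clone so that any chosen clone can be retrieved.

Settle the harvest before sizing the archive. Although convention favors clumps, on these feeders Accutase single cells can produce more colonies, so clump records may overstate the wells required. Freeze strained single cells in DMSO and revive them on mesenchymal feeders without added bFGF, which depresses their recovery. Support for the advantage is limited, so compare both harvests locally. For each, divide the mean day 12 count of undifferentiated colonies by the fraction of a harvested well plated per recovery well. Divide the colonies needed by the better yield, round up, and add a reserve.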